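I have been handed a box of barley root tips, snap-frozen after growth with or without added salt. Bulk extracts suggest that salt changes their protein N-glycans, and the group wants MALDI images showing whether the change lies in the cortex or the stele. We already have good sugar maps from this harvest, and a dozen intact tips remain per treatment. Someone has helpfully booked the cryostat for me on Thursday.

I need the paraffin microtome instead. The sugar maps only required small molecules to stay put, whereas this job needs glycoproteins to survive washing and remain open to an enzyme. Unfixed plant cryosections can yield no N-glycans at all, probably because the proteins wash away or their glycans become inaccessible on dehydration.

So I will fix intact tips in 10% formalin for 24 hours and rinse them in cold running water for 30 minutes. They then get an hour each in 70% and 80% ethanol, followed by two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. After embedding, I will cut 7 µm sections, with both treatments on one indium tin oxide slide.

Next come an hour at 60°C, two three-minute xylene washes and graded ethanol down to water. I will steam the slide for 30 minutes in citraconic buffer near pH 3 and put it straight in the desiccator. I must skip the water exchange used for PNGase F, since my enzyme, PNGase H+, prefers about pH 2.6. I need that enzyme because it also releases core α1,3-fucosylated glycans.

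I will spray it at about 100 U/mL (25 µL/min, 15 passes) and incubate in a humid chamber for two hours at 37°C. The matrix is 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Positive mode with 50 µm pixels should separate the zones.

The evidence is thin, comes from nodules and is mixed across labs, so one tip goes first. I will match sodium adducts within 3 ppm, discarding sialylated matches, plain hexose oligomers and off-tissue signals. I want to see xylosylated and core-fucosylated glycans, with nothing in the cracks. If I find almost none, I will check fixation, retrieval and acidity before blaming barley.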